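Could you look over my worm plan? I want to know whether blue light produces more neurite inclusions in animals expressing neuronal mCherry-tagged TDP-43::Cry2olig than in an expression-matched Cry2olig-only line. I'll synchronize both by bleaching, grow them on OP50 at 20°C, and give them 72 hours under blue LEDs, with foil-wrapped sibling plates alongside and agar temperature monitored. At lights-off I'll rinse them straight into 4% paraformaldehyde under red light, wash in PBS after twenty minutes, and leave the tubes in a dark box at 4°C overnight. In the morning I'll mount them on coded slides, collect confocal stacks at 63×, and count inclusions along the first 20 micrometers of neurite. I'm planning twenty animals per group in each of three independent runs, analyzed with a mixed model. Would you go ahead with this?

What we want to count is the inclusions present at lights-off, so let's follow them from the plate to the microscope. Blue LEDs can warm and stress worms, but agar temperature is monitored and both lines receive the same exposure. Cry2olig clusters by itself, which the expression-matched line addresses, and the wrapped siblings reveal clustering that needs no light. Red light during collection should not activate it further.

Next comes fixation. Light-induced clustering is reversible, so does the protein get a chance to redistribute before we count it? It would if the worms spent the night alive on their plates, or were fixed only the next morning. There is some experimental evidence, though not much, that even immobile-looking TDP-43 inclusions can dissolve after about half a day in living neurons. That varies between laboratories, so such a design would need a persistence check in both lines. We would also worry if one line waited hours longer than the other before collection, because we could then mistake unequal recovery for unequal formation.

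Neither applies here. Both lines are rinsed directly into fixative when illumination ends, so what sits in the dark box is crosslinked tissue, in which inclusions should stay where they were. Cold, dark storage also preserves mCherry well over one night.

I would go ahead as written. Fix in 4% paraformaldehyde for twenty minutes, hold at 4°C, and count the first 20 micrometers on coded slides, with twenty animals per group in three independent runs.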